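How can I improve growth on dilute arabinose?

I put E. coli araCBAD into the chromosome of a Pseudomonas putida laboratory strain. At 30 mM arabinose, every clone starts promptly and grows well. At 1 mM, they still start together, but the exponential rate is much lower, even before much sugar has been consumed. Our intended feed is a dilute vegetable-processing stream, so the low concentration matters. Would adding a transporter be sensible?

Most people would try adding an arabinose transporter, and here that is a sound first experiment. Good growth at high concentration shows that the enzymes work, while a reproducible slowdown at low concentration fits limited uptake.

The time to hold back is when a transplanted pathway gives long, erratic lags. In P. taiwanensis with a XylE-containing xylose module, for example, even single-copy araE can be harmful, and removing it restores prompt growth. Your cassette has no araE and your clones start together, so there is no such defect to chase.

Make separate variants with araE under a few graded promoters, beginning with weak ones. Grow independent clones beside your present strain at both concentrations. Measure the lag, and fit ln(OD) against time before the sugar runs low. Keep the weakest expression that gives the improvement you need at 1 mM without delaying growth at 30 mM.

Reports on added transport are mixed, and a benefit from weak AraE is not established, so let that comparison decide.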